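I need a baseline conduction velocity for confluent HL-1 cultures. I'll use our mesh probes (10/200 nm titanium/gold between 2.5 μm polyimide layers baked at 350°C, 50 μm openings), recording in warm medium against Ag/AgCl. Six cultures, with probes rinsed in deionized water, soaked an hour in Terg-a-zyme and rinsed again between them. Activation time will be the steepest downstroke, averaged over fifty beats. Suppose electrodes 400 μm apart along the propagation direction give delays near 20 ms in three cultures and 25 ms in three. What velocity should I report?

Report 1.8 ± 0.2 cm/s (mean ± standard deviation, six cultures).

A distance of 400 μm in 20 ms gives 2.0 cm/s, and in 25 ms gives 1.6 cm/s. Average the six velocities, treating each culture as one replicate, since the fifty beats only refine that culture's estimate. The electrodes lie along the propagation direction, so no angular correction is needed. The result is reasonable for HL-1 monolayers, which conduct much more slowly than intact myocardium.

Could wear from reuse explain the slower three? It would have to add 5 ms to one electrode's timing relative to the other. Gold and fully cured polyimide tolerate a few hours in mild enzymatic detergent well, and the tracks are encapsulated. A broken track would give a dead or noisy channel, while a modest impedance rise would mainly affect noise and amplitude, barely moving the steepest downstroke. Neither changes the electrode spacing. The range of 1.6 to 2.0 cm/s fits ordinary variation between cultures, so all six belong in the baseline.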